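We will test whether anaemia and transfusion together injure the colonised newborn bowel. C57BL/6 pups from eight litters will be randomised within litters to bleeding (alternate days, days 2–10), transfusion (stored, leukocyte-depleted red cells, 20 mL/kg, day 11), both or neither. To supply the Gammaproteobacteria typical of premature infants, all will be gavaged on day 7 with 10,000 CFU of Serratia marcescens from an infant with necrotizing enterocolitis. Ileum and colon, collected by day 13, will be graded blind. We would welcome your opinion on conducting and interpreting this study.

The factorial design suits the question because it measures each treatment alone as well as their combination. Randomising within litters balances maternal care, milk and resident flora, while blind grading protects a partly subjective endpoint.

An isolate from an infant with necrotizing enterocolitis raises the possibility that the Serratia itself will injure the bowel. However, every pup receives the same modest dose on the same day, so damage from the organism alone would appear in the group that is neither bled nor transfused. It could not by itself create an excess confined to the combined group. If anaemia and transfusion allow resident bacteria to inflame or invade the wall, that is part of the effect being tested, since the question explicitly concerns colonised bowel. An ungavaged arm is unnecessary for that question.

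In conducting the study, confirm anaemia by haematocrit before transfusion, match handling across groups, and include tissue from any pups euthanised early. Compare grades with litter as a blocking factor, asking whether the effect of transfusion depends on prior bleeding.

The design is sound and should proceed with the gavage as planned. Low grades in the three comparison groups and clearly higher grades after both treatments would support the conclusion that anaemia and transfusion together injure the colonised newborn mouse bowel.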